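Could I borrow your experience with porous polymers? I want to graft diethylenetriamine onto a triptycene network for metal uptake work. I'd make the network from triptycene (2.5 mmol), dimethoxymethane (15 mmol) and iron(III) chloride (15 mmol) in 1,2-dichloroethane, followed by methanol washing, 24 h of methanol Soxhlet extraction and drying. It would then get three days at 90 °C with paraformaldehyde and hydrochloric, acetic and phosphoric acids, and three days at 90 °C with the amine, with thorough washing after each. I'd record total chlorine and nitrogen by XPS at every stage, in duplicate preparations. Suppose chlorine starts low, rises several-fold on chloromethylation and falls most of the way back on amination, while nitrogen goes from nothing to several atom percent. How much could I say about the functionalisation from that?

Let's draw the expected sequence: Ar–H becomes Ar–CH₂Cl, then Ar–CH₂–NHR. Chlorine should arrive in the second stage and leave as nitrogen arrives in the third. What else could give us that pattern?

We used plenty of iron(III) chloride, so some could remain in the pores. But we measure that contribution in the starting network, where chlorine is low after Soxhlet extraction. To explain a several-fold rise, residual iron would have to capture much more chloride during a step that adds no iron. Hot hydrochloric acid and washing should mostly strip iron out. Catalyst may contribute to our baseline, but it is a poor explanation for the rise, and our survey spectra will show any substantial iron.

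Could we instead be trapping hydrochloric acid and then free amine? The starting hydrocarbon network has few sites to hold either, and both wash out readily. Several atom percent nitrogen would require roughly a tenth of the sampled mass to be retained amine. That is unlikely after thorough washing, whereas benzylic chlorides should react readily with hot diethylenetriamine. We can also inspect Cl 2p₃/₂, expecting carbon-bound chlorine near 200 eV and ionic chloride near 197–198 eV.

Our real limit is counting. XPS samples roughly the outer 10 nm, and each amine brings three nitrogens but may displace one chlorine or bridge several sites. Some chlorine may also leave by hydrolysis, so its loss is not an exact grafting yield.

We could therefore say that the pattern is good evidence for chloromethylation followed by covalent amination, with most chloromethyl groups in the sampled region consumed. Nitrogen atom percent divided by three estimates the grafted units per hundred detected atoms. For a bulk loading to compare with metal uptake, we would add combustion analysis, where each weight percent nitrogen corresponds to about 0.24 mmol of diethylenetriamine per gram.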